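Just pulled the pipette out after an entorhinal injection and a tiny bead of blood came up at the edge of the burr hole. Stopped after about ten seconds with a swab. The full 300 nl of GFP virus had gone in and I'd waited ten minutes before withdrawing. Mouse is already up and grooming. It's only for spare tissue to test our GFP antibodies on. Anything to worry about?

No, that sounds like a good injection. A tiny bead at the edge of the burr hole usually comes from a small vessel in the bone or dura, and one that stops in ten seconds is routine. The full volume was in and had ten minutes to disperse, so the bleed is very unlikely to have cost you any expression.

Note it on the surgery record and carry on with your usual analgesia and daily checks. As after any surgery, call the vet if the mouse becomes lethargic, circles or keeps losing weight, but being up and grooming is just what you want.

Assuming it's an AAV, give it about three weeks before perfusing. Post-fix overnight in 4% PFA, sink in 30% sucrose and cut at 40 µm, with spare sections going into cryoprotectant at −20°C. When you test the antibodies, use a red or far-red secondary so that native GFP can't pass for staining, and include a no-primary section, since old blood along the track can autofluoresce.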